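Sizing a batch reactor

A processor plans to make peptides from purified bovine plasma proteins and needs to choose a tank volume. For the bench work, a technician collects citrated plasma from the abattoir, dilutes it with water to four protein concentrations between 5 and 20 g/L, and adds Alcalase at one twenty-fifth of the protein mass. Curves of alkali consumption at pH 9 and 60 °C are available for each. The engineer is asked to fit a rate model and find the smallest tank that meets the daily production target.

Curves like these arise because cleaving peptide bonds releases protons, which the titrator neutralises. Each also reflects the salts and anticoagulant that entered with the protein. Plasma's small solutes can reduce measured hydrolysis by a third to a half, with greater losses at higher loadings. A model would mistake this for substrate inhibition and oversize the tank. Anchoring it to the weakest solution does not help, since even that can read about a third low.

Obtain new curves before fitting:

1. Dialyse plasma in the cold against distilled water, using a 14 kDa membrane, until successive baths stay near 1 µS/cm.
2. Assay the protein again, and base dilutions and enzyme doses on that value.
3. Repeat the series, with untreated plasma alongside at both extremes.
4. Calculate percentage hydrolysis as 100VN/(m × 0.992 × 8.3), for V mL of base of normality N and m grams of protein.

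Include substrate inhibition only if the decline survives dialysis. The size of the loss may vary between plasma sources, so take it from your own pairs. Should the plant switch to untreated feed, design from the untreated curves.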